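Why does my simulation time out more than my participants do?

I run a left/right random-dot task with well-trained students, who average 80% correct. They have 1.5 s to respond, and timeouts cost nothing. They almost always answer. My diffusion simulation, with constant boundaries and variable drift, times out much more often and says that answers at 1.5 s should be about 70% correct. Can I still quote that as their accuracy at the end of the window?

Probably not. Expect something nearer 50%, even at your easier coherences. The missing timeouts are the clue: people who know a window can progressively lower their standard of evidence, penalty or no penalty. They then nearly always respond, while accuracy slips steadily towards chance. Constant boundaries can't deliver both features.

Refit with collapsing boundaries, keeping drift variability, and compare both versions on timeouts and late accuracy. The literature is divided, so check your own endpoint too, by evaluating a single-trial accuracy fit at 1.5 s rather than averaging the slowest responses.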